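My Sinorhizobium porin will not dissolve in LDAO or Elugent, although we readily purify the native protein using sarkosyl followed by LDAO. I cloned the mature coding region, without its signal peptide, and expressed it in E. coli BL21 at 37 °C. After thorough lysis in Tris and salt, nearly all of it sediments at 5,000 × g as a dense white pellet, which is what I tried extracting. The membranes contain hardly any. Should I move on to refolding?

Blaming the extraction protocol would send you after membranes that hold almost none of your protein. That suspicion is justified when a porin reaches the E. coli membranes and resists detergent after a sarkosyl wash, because the wash itself can cause the insolubility. Your construct has no signal peptide, so it stays in the cytoplasm, and it sedimented before meeting any detergent. These are ordinary inclusion bodies, and refolding is the right next step.

Wash the pellet with buffer containing 1% Triton X-100, then with plain buffer. Dissolve it in 8 M urea and centrifuge away anything that remains insoluble. Dilute small portions rapidly, about twentyfold, into buffers containing different detergents above their critical micelle concentrations. LDAO is a reasonable first candidate. Vary temperature and incubation time, since the best conditions depend on the protein.

Follow progress by running unheated and boiled samples side by side, and confirm the oligomeric state by gel filtration. Use your native preparation as the standard for both, and scale up the condition that matches it best.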